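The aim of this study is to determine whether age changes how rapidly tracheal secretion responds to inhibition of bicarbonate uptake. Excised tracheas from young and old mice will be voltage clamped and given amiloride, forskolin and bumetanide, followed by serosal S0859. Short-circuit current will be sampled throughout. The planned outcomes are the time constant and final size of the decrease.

The conventional analysis would fit each trace from drug addition, but an early opposing current could then masquerade as an age effect. In human bronchial cultures, S0859 elicits a small transient increase that resists CFTR block and is sensitive to CaCCinh-A01. Calcium-activated chloride channels are the suspected, unconfirmed source.

We will therefore measure the transient against vehicle in CFTR-blocked tracheas at each age. The primary fit, I(t) = I∞ + A·exp(−t/τ), will begin after it ends, yielding a plateau, an amplitude and an apparent time constant. Later starts will test stability.

CaCCinh-A01 will be used only if it both eliminates the transient and preserves the forskolin response. In mouse trachea it may fail on either count.

Subtraction of the baseline-corrected control will serve as an approximate cross-check only if that control returns to baseline. S0859 can lower current without CFTR in some preparations, so a control that settles lower contains inhibition we must retain.

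If the transient overlaps most of the decrease, ages will be compared on plateau inhibition alone.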